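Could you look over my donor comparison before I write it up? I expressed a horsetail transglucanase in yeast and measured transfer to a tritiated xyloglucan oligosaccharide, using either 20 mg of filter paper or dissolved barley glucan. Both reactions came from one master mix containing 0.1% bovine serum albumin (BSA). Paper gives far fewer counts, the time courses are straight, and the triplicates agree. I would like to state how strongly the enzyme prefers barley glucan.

Hold that claim until you have varied the BSA. With only 0.1%, your enzyme may cling to the paper and reach few chains, which would still give straight lines and tidy triplicates. Around 3% can raise paper activity greatly with little effect in solution. That expectation rests on one enzyme, so check yours as follows.

1. Assay both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, always applying 20 µl per 20 mg of paper. A gain on paper alone indicates a surface effect, while gains on both suggest stabilisation.

2. At every concentration, keep enzyme on paper overnight in a humid box, omitting acceptor. Elute in buffer for about six hours and assay on barley glucan. Divide by the activity of enzyme handled identically without paper. If this recovery climbs with BSA, adsorption is the likely explanation.

3. Calculate your ratio at the lowest concentration that brings paper activity close to its maximum. Quote that concentration, the temperature and any paper pretreatment.

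If the ratio is still moving with BSA, do not call it a preference. Even a steady ratio describes only these assay conditions.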